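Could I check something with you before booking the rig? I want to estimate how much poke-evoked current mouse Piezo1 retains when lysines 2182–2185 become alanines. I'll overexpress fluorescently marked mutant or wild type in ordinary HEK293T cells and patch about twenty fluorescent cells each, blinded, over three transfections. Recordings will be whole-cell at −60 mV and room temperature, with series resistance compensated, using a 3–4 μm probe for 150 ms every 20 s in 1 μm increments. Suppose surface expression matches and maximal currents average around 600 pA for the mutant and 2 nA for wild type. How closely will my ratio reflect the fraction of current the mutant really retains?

Ordinary HEK293T cells have a little Piezo1 of their own, so my first thought is whether that could be supplying your mutant's current. But poking them typically gives nothing to a few tens of picoamps, far below 600 pA. Even subtracting a generous 50 pA from both groups gives 550/1950, or 28% instead of 30%. That background would matter for a nearly dead mutant, but hardly for yours.

With surface expression matched and series resistance compensated, your ratio should be a fair estimate: the mutant retains about 30% of wild-type current. Typical scatter with twenty cells each might give a 95% interval of roughly 20–45%. Go ahead and book the rig.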